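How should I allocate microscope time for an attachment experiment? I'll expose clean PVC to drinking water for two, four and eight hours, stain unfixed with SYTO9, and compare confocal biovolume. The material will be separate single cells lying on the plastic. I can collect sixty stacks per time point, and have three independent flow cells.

Replication only helps if the signal follows biomass, so first consider whether anything stands between stain and target. Sheltered cells escape whatever is applied from outside, which is probably why antibiotics can fail in implanted tubing plugged by tissue. In older pipe biofilms, even thin and patchy ones, clusters can stain only superficially, probably for a similar reason, and every replicate can miss severalfold growth.

That takes a cluster with an inside. Your cells lie singly, each bathed in dye, so there is no core to miss and ordinary biovolume will serve, provided stained sterile coupons show that you can tell cells from any dye on the plastic.

Spend your effort on sampling. Take one coupon from each flow cell at each time, and image twenty random fields on it at fixed settings. Average the fields within each coupon, and treat the three flow cells as your replicates.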